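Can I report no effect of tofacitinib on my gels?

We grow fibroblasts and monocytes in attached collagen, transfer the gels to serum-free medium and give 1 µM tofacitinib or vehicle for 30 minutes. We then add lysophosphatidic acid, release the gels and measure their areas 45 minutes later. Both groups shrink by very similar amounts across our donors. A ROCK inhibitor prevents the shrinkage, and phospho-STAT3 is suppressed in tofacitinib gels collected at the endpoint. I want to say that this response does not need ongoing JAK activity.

Yes, that is a reasonable reading at this concentration.

A single starting dose becomes misleading when contraction develops after a long lag. In co-cultures that take about two days to begin pulling, tofacitinib given at setup can miss an effect that appears when it is first added a day later. Those experiments need a separate arm left drug-free until the later addition.

Your whole exposure lasts 75 minutes. You trigger contraction yourself shortly after adding the inhibitor, and the pathway is suppressed when you measure. There is no later phase for the dose to miss, so your usual pretreatment design answers the question.

Calculate percent contraction as 100 × (area before release − final area) / area before release. Average replicate gels within each donor, then report the paired difference from vehicle with its confidence interval, so readers can see how large an effect you can exclude. Show the ROCK control and the phospho-STAT3 result alongside it. State that JAK inhibition did not detectably reduce acute contraction triggered by lysophosphatidic acid.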